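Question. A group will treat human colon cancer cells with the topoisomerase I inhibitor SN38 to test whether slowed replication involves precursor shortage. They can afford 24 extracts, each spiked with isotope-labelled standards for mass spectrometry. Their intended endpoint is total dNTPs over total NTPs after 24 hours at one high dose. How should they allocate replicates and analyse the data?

Model answer. Ion suppression is the familiar worry, but the labelled standards correct for it. The harder problem is that treatment can move both halves of the endpoint. Substrates may collect behind a blocked step, yet appear scarce if their yardstick grows faster. More replicates only make that error more precise.

SN38 acts downstream of ribonucleotide reductase and can increase dNTPs, mainly dATP and dTTP. It can also double or triple major NTPs per cell. Twelve replicates per group might thus give a convincing fall in the ratio without any shortage, while summing the dNTPs conceals their differences. Results vary between labs, so both effects need testing in this line.

A better allocation is vehicle and two doses, at an early and a late time, with four independent replicates each. The lower dose should only just slow replication. Use parallel wells for intact cell counts, viability and DNA content, since death and cell cycle shifts also affect pools. Specify beforehand that each dNTP will be analysed per intact cell unless summed NTPs prove to track cell number, and that a claim of shortage requires several marked decreases.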